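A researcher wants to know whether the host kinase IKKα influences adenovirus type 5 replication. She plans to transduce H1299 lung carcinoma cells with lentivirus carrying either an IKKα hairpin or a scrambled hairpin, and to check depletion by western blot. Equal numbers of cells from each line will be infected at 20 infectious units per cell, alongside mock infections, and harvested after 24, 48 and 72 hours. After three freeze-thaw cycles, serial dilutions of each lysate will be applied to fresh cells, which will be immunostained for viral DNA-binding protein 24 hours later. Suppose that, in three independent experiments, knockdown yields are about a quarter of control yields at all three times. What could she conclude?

The first thing I would weigh is whether the knockdown cultures simply contain fewer productive cells, since IKKα can affect growth and survival. You start with equal numbers, and 20 infectious units per cell should infect nearly all of them at once. Adenovirus then largely stops cell division within about a day. H1299 cells double roughly daily, so even a complete arrest of the knockdown line, with controls dividing freely, would give only about a twofold gap at 24 hours. A realistic slowing would give perhaps 1.2-fold. A continuing growth difference should also widen the gap, whereas yours stays at fourfold. Cell death would have to remove most of the culture early, and sickness on that scale should be obvious in your mock wells.

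Timing could mislead if you were mostly measuring leftover inoculum or a brief delay. Residual input might contribute at 24 hours, but by 48 to 72 hours yields are typically hundreds to thousands of infectious units per cell, well above the 20 added. A short delay should also narrow as the controls plateau. The titration itself is suitably timed, because DNA-binding protein appears well within 24 hours, before appreciable secondary spread.

The remaining limitation is the single hairpin. The blot confirms depletion, but neither it nor the scrambled control excludes an off-target effect. Nothing here points to one, although a second hairpin or rescue with resistant IKKα would secure the attribution.

Provided the blot shows good depletion, you can conclude that IKKα knockdown reduces infectious adenovirus 5 yield about fourfold in H1299 cells, supporting a role for IKKα in efficient replication. Differences in proliferation are very unlikely to explain it. The experiment does not identify the affected stage or show that kinase activity is required.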